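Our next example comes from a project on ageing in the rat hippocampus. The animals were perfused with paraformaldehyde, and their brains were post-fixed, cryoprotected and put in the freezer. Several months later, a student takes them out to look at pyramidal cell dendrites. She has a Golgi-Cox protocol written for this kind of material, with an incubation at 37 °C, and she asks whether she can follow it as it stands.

Before you answer her, ask what state the tissue was in when it was frozen. Why does that matter? Freezing only pauses decay. If you thaw unfixed post-mortem brain and keep it warm, its own enzymes start breaking it down, and most of the neurons you might have seen never appear. For unfixed, frozen human slabs, we therefore give up the speed of warm diffusion and impregnate in ice water for about a month. We accept a little less dendritic reach to get many more cells and spines.

Now look at how these rats were prepared. They were perfused with paraformaldehyde. Fixation stopped that self-digestion before the brains ever reached the freezer, and thawing will not restart it. She has no such decay to hold back, and there is no established gain from chilling fixed tissue. She would simply be making the stain work more slowly.

So tell her to go ahead at 37 °C, treat every age group alike, and inspect a trial section for complete filling, as she would with any batch.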